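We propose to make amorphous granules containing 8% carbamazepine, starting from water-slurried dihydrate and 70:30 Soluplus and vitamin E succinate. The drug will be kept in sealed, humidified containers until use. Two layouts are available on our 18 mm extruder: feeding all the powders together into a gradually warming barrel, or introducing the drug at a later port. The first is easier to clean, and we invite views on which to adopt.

Review: Premature drying on the shelf is the familiar hazard with this hydrate, and your humidified containers cover it.

The choice turns instead on a window of opportunity inside the machine. When a process depends on a state that soon reverts, whatever preserves that state must be in place as it appears. Supplying it afterwards is too late.

For this drug, the window probably opens with disordering on dehydration, at 40–80 °C, and closes with recrystallization near 85–90 °C. In the first layout the carrier is insufficiently fluid throughout. You should expect the dihydrate to perform no better than anhydrous drug, making the premise of your proposal look mistaken.

Adopt the second layout, and specify that the carrier is melted and then cooled before the hydrate joins it. Use two upstream kneading blocks at 140 °C, with about 60 °C from the drug port to the die. Feed 5.52 g/min of carrier and 0.55 g/min of dihydrate. Above all, put a 90° kneading block immediately beyond the port, because without mixing, even half your loading recrystallizes at this temperature.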